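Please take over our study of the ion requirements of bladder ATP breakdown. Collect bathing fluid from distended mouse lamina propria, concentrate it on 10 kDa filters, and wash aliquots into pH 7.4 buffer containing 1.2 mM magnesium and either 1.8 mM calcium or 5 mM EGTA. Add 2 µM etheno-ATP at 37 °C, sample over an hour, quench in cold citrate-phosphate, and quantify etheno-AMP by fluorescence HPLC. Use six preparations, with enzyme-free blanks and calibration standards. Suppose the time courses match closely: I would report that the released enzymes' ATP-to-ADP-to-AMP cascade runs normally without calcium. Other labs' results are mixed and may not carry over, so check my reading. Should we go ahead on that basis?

One concern is whether EGTA removes magnesium along with calcium. It strongly prefers calcium, and I would roughly estimate that 0.8 to 1 mM magnesium stays free, ample for 2 µM substrate. Since NTPDases can use either ion, continued hydrolysis is plausible. The filters should retain the enzymes, and your blanks and standards cover spontaneous breakdown and detector response.

The harder question is what etheno-AMP measures. Following one product works for a purified enzyme with one route to a stable endpoint. Your bathing fluid is a mixture that may contain several NTPDases, pyrophosphatases of the ENPP family, alkaline phosphatase and 5′-nucleotidase. AMP can therefore arise through ADP or directly from ATP with release of pyrophosphate, and it can be lost onward to adenosine. Its concentration reflects formation minus removal and does not identify the route.

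EGTA could alter both sides of that balance. Withdrawing calcium may slow AMP formation, while EGTA also binds zinc tightly and may inhibit the zinc-dependent enzymes that consume AMP. Slower production and slower removal could then leave similar curves. Close cancellation over a whole hour would be something of a coincidence, but it is not the only way to be misled. If much of the AMP comes directly from ATP, conversion of ATP to ADP could change appreciably with little early effect on AMP. Matching curves would thus show that net AMP accumulation is preserved, without establishing that each step runs normally.

I would go ahead with one change: quantify etheno-ATP, etheno-ADP and etheno-adenosine alongside etheno-AMP in the same HPLC runs, confirming that together they account for the starting substrate. All four fluoresce, so the extra work is small. If all four time courses match, including before substrate runs low, report that the cascade does not need calcium when magnesium is present. That may well prove true, but I am confident that AMP alone risks overstating it.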